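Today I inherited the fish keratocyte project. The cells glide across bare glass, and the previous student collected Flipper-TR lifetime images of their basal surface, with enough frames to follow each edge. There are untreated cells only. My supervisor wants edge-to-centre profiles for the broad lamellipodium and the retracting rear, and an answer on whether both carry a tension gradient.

Both profiles will probably peak at the outline, which proves little. The slice there includes unattached membrane, reading about 0.25 ns above the glass-bound underside, so a 1–2 µm rim appears regardless of actin.

With no matched control, I'll drop the outer 2 µm and fit slopes out to about 10 µm, where size allows. A steady, roughly linear decline supports protrusion-driven tension, whereas a low plateau means no long-range gradient. I'll also request shape-matched, actin-arrested cells to subtract at each distance. They should keep the rim and lose the slope.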